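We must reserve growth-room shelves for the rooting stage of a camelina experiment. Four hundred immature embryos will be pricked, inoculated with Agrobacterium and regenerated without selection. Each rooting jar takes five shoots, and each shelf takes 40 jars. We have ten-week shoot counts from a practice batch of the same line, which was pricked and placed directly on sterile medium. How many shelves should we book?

The practice embryos were wounded but never inoculated, whereas the main batch will receive both treatments.

Let b be the shoots formed per untreated embryo. Pricking multiplies this by w, inoculation alone by a, and their interaction by k. The practice batch measures bw, while the main batch yields Y = bwak.

Discounting for infection assumes that ak is below one. In immature camelina embryos, however, a can be near one while k exceeds two, so the practice counts could predict less than half the space required. Only embryos given both treatments carry information about k.

Measure Y directly by pricking and inoculating at least three dishes of 20, culturing without selection, and dividing shoots by starting embryos. It follows that shelves = 400Y / (5 × 40) = 2Y, rounded up.

Provisionally take Y as three and book six shelves. That allowance has slender support and does not hold under selection, so substitute your measured value and recount during elongation.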